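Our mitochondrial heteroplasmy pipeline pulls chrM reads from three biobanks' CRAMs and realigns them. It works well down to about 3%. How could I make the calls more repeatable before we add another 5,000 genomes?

I'd freeze one containerised workflow and test every change against a fixed set of about 100 genomes spanning all three biobanks. Include independently sequenced duplicates if available, since rerunning a CRAM only tests the software. Mother and child pairs help less because heteroplasmy shifts between generations.

In priority order:

- Standardise extraction. Decode each CRAM with its exact reference, check that chrM is rCRS, and keep mates. Different aligners, settings, decoys and upstream filtering can change which reads reach you, and realignment can't recover those placed elsewhere. This may matter little at 3%, so check by remapping all reads from a few genomes per biobank with one whole-genome pipeline. If calls change, make that your first step.
- Control nuclear mitochondrial insertions (NUMTs). Realign against nuclear and mitochondrial sequence together, and flag samples below about 50 mtDNA copies per cell, where NUMTs can approach 3%.
- Fix the filters. Start with base quality 20, mapping quality 30, 500x depth and ten alternate reads, with support on both strands.
- Use a second reference shifted by 8,000 bases for the control region, and mask troublesome repeats around 302 to 316 and 16182 to 16193.
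- Screen with Haplocheck and VerifyBamID2, excluding samples above roughly 1 to 2% contamination.

Keep counts below 3% too, so that 2.9% versus 3.1% isn't scored as a disagreement. Then plot calls per person against biobank and copy number. An excess at low copy number suggests NUMTs, while a remaining biobank effect suggests processing or tissue differences. If that persists, analyse at 5% with biobank as a covariate.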